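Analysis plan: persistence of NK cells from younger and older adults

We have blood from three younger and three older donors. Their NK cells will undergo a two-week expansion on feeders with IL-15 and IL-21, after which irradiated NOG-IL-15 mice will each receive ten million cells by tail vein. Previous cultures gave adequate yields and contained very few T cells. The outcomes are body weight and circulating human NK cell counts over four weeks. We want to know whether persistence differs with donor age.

On culture day 12, we will wash all cells and reseed them without any cytokines, including IL-15, until injection on day 14. Cells stimulated up to harvest arrive activated and can cause weight loss within two days. Because severity depends on the donor, early removals could masquerade as an age effect. Low T-cell content guards against later graft-versus-host disease and cannot be relied on here.

The supporting steps are as follows.

1. We will use first-cycle cultures, which engraft better than thawed, re-expanded cells, and grow a surplus in case numbers drop during the rest.
2. Mice will receive 0.9 Gy on day 10, with the dose confirmed on our irradiator. The 1.5 Gy that NSG-IL-15 mice tolerate can cause marked, prolonged weight loss in our strain.
3. Doses will be prepared from a fresh viable count. Relative to an unrested aliquot, we expect lower CD69 with retained CD16, NKp46, NKG2D and CD38.
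4. Weights will be recorded before irradiation, at injection and every day afterwards. Changes at 24–48 hours and all removals will be reported by donor.
5. Since support for resting is thin and varies between laboratories, each donor will first be piloted against mice given radiation alone. We expect steady weight and undetectable plasma human interferon-gamma. If cell recipients alone lose weight, we will extend the rest towards four days for all donors equally, as viability permits.
6. Human CD45-positive, CD56-positive cells will be counted in blood weekly. They typically peak at days 7–14 and last four weeks. Peaks can differ by tens of times between donors, so the donor will be the unit of analysis and the age comparison will be exploratory.

We do not expect resting to reduce blood engraftment. Its effect on marrow homing is unknown, so any trafficking analysis will need an unrested arm. We will not treat interferon-gamma as a proven cause of weight loss.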